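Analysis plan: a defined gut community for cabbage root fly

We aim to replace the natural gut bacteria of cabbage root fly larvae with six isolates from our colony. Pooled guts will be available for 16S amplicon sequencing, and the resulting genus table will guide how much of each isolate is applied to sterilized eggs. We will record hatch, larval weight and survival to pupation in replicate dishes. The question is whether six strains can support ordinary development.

Ratios will come from DNA by default. RNA is attractive because DNA includes dead cells, but in the related onion maggot, RNA-based proportions give lower survival than germ-free rearing, while DNA-based proportions give normal survival. That advantage is not established in other hosts, and labs differ in what they find when comparing the templates, so we will settle our recipe as follows.

1. We will extract DNA and RNA from the same four gut pools with one lysis method, so that neither sampling nor cell breakage differs between the profiles.

2. We will sequence 16S from the DNA and the reverse-transcribed RNA, subsample to equal read depth, and compare both leading and rare taxa.

3. For each template, an isolate's fraction will be its mean read share divided by the summed shares of all six. If the two recipes agree, only the DNA version will go forward. Otherwise, both will be tested.

4. Isolates will be grown separately, adjusted to a common density based on plate counts of the roots that larvae feed on, and mixed by volume. Every mixture will supply the same total dose per egg, so that proportions are the only difference.

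5. Each run will include natural-community and germ-free dishes. The former set the target. The latter distinguish a harmful mixture, which gives survival below theirs, from one that merely lacks a benefit.

6. With the dish as the replicate, we will estimate each mixture's difference from both controls in survival and weight, with confidence intervals. Hatch will not guide the choice, since it can remain normal under a harmful inoculum.

7. We will adopt whichever recipe matches natural survival and weight, choosing DNA if both do. If none does, we will revise the ratios or strains and repeat the rearing test.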